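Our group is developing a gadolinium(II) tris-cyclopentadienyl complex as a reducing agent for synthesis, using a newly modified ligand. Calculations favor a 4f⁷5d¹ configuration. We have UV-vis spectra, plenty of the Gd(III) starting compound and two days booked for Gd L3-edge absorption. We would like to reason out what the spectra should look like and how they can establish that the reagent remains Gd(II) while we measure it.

The L3 white line, or main peak, comes from exciting 2p electrons into 5d states. An extra compact 4f electron lowers it by 7–8 eV, but a diffuse 5d electron lowers it by just 0.2–1 eV. Intact Gd(II) will therefore look nearly trivalent by position.

Shape is more informative. Trivalent complexes of this type have a faint rising-edge shoulder that reduction removes, possibly because a 2p→5d transition moves under the white line. Since absorption adds, a sample with trivalent fraction f gives μ = fμ(III) + (1 − f)μ(II), and its second derivative has the same weights. A shoulder produces a minimum in d²μ/dE², so that minimum fades as f falls. This leads to the procedure.

1. Measure the reagent, precursor and a 1:1 mixture identically, with a simultaneous calibration foil. Use vacuum, an unfocused beam and 100 K or below, since a focused beam at room temperature can cause oxidation within seconds.
2. Normalize and compute d²μ/dE² on one grid. Apply to every spectrum the lightest smoothing that makes the precursor's shoulder reproducible.
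3. Locate the precursor's extra minimum 2–3 eV below its white-line maximum, distinct from the peak's own minimum.
4. Call the reagent predominantly divalent if it lacks this minimum while both references show it at comparable noise. This is the deciding observation. A weakened minimum signals Gd(III), so compare early and late scans too.
5. Check that the reagent's maximum, where dμ/dE = 0, lies slightly below the precursor's. Expose it to air and rescan. The peak should reach the trivalent position, though decomposition products may lack the shoulder.

The fingerprint is known from only one ligand family, so use these controls to validate it for yours. No detection limit is established, and quoting purity requires a mixture series. UV-vis before and after, on material kept from air, adds only semiquantitative support because recovery loses material, boron nitride diluent scatters light and insoluble products go unseen.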